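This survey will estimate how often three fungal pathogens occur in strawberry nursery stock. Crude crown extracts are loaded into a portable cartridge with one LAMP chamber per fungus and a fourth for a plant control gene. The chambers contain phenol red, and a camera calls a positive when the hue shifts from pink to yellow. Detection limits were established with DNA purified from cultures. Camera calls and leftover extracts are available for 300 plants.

**Rationale.** Counting camera calls alone could underestimate one fungus. The camera measures acidification, and weak amplification in crown extract may leave a chamber pink. Because the loss can be specific to a primer set, the plant control and the culture DNA limits cannot exclude it. Its extent in this cartridge is unknown.

**Validation.** We will spike pathogen-free crown tissue with replicate tenfold dilutions of each fungus, extending below the expected detection limit, and extract it normally. We will compare camera calls with gels of the chamber contents and with qPCR on the same extracts. Cartridges will be opened in a separate room. A ladder from a pink chamber will count as a readout failure, while detection only by qPCR will suggest poorer amplification.

**Confirmation.** For any fungus with a worse camera limit or incomplete validation, negative extracts will be retested by qPCR. Calls will stand for assays that match the reference.

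**Reporting.** Prevalence will be positive plants after retesting divided by plants tested, with a 95% interval. Negatives still awaiting a required retest will be listed as unconfirmed.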